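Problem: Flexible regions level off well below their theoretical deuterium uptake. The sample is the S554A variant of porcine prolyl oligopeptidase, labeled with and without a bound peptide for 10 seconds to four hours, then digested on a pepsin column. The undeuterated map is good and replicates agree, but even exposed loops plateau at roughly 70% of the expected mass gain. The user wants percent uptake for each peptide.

The S554A substitution removes the catalytic serine, and that decides how to prepare the control. A plateau like this usually reflects back-exchange during digestion and chromatography, which you correct with a fully deuterated sample.

An active protease can cut itself while that sample incubates, even in strong denaturant, and lose peptides containing its target residues. It therefore needs controls made with and without an active-site inhibitor. This variant is catalytically dead, so one ordinary preparation is enough.

1. Dilute the protein into deuterated buffer containing reductant and 6 M deuterated guanidine, at the same deuterium fraction as the labeling reactions.
2. Leave it for about three hours at 25 °C.
3. Quench, digest and analyze it exactly like the time points, so that it loses label to the same extent.
4. Calculate percent uptake as 100 × (m − m0)/(mFD − m0), using the labeled (m), undeuterated (m0) and fully deuterated (mFD) centroid masses.

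Loops that have exchanged completely should now read close to 100%.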